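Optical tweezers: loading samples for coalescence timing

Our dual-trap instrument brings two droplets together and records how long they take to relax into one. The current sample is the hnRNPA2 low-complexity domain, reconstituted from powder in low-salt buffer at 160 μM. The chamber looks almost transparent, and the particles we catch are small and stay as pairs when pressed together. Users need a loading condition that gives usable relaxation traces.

1. **Load less protein.** Concentrated sticky domains can stall as tiny, nonfusing droplets, so a transparent chamber may be far above saturation.
2. **Dilute twofold in the same buffer and wait several minutes.** Bigger droplets or added haze suggest that growth had stalled.
3. **Test pairs at doubling concentrations, starting where droplets first appear.** Hold pH and age constant, and use the load where pairs merge most reliably, because that range can be narrow.
4. **Verify each preparation in the traps.** The supporting evidence is sparse and concerns another protein.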